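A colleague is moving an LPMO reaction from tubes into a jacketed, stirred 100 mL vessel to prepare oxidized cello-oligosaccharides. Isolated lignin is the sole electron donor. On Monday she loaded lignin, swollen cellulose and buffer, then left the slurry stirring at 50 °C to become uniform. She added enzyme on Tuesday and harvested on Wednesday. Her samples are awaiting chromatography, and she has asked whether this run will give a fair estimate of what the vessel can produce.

It may underestimate the yield, because the lignin and cellulose spent a warm day in buffer without enzyme. Lignin seems to pass electrons through small soluble phenolics, so extra stirring sounds helpful. Yet such a hold can lower oxidized sugar production even when nothing leaves the vessel. The reason is unresolved, and either solid may be changing. I would repeat the run with everything added together.

1. Choose a low molecular weight lignin rich in free phenolic groups, if available. Weigh out 1 g and keep it dry. Do not soak and rinse it, since the washed solid may support only traces of activity.
2. Have the enzyme ready before wetting the lignin. If anything is delayed, postpone loading altogether.
3. In one session, combine the lignin, 2 g of phosphoric acid swollen cellulose on a dry basis, 50 mg of LPMO and pH 5 buffer to make 100 mL. Keep the time from wetting to enzyme addition short and identical between runs.
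4. Retain all liquid and solids, and stir for 24 hours at 50 °C, adjusting conditions to suit the enzyme.
5. Measure oxidized sugars by anion-exchange chromatography alongside no-enzyme and no-donor blanks and a 1 mM ascorbate reference. Expect ascorbate to give more product and some peaks of its own.

The evidence on timing is narrow and results differ between laboratories, so she should check it with her materials. Run Monday's loading schedule against fresh assembly in replicate, allowing equal time after enzyme addition, and calculate:

Ratio = (held oxidized peak area − its blank) / (fresh oxidized peak area − its blank).

She should keep loading a day early only if the ratio is near or above one. To find where the donor activity resides, she can also assay whole lignin, its extract and the washed solid separately.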